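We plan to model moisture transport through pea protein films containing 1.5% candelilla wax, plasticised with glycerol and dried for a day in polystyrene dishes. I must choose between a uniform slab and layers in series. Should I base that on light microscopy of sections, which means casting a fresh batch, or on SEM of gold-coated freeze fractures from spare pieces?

Your question concerns composition, and one of those instruments mainly reports shape. When two materials break with similar textures, a picture of the relief can run straight across their boundary. That is probably why wax-rich and protein-rich zones can look continuous in SEM. A day of drying gives wax time to move, so you could end up fitting a uniform slab to a layered barrier.

Cast the fresh batch. Fractures of these films can show globules in a compact matrix, and no layers, even when wax has gathered at both faces, underside included. Stain the wax with Sudan III before emulsifying, dry as usual, and view sections by differential interference contrast at about 200× beside a wax-free film. Use your SEM time on the top and bottom surfaces, taking several fields of each. Choose the uniform slab only if the dye spans the thickness without bands and both surfaces agree.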